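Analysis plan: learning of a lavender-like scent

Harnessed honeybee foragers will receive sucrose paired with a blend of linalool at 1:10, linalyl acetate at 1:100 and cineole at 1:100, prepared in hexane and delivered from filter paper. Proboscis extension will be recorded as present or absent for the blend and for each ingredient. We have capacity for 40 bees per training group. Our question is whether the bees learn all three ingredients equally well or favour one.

The primary comparison will be made with every ingredient at 1:1000, tenfold below the weakest training concentration. At training strength, even a poorly learnt odorant can trigger extension, so unequal memories could produce matching scores.

Beforehand, separate bees must learn and discriminate each ingredient at 1:1000, to exclude poor detection. Because support for this dilution is narrow, we will pilot it, going lower if every ingredient matches the blend and choosing an intermediate level if all responses collapse.

Unrewarded tests will ascend through 1:1000, 1:100 and 1:10, with odorants randomised within levels. Blend trials rewarded for 0.5–1 second will separate tests. Bees that stop responding to the blend will be excluded and counted. Further groups will receive each alternative dominant ingredient or equal ratios, to separate concentration from identity.

Cochran's Q will precede nine McNemar comparisons against the blend, each at 0.05/9 = 0.0056. We will report all proportions and will not interpret nonsignificance as equal learning. Conclusions will cover this blend only, and will acknowledge that ascending tests confound concentration with additional training.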